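Counting closely paired sister astrocytes is meant to reveal how much cell division is under way in mouse cortex. Yet pairs remain common when division has almost ended. Older sisters move apart more slowly, and some probably never separate, so the count greatly exaggerates late proliferation.

Similarly, immunologists count macrophages in an inflamed abdominal cavity to assess migration. Mice whose macrophages move poorly can have normal counts, possibly because the cells are slow both to arrive and to leave.

Each tally is taken for a rate, although it also depends on how long its members stay.

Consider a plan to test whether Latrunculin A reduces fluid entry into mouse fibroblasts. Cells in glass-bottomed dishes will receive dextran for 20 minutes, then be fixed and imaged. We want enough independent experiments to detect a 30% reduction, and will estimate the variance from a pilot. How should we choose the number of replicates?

Dextran corresponds to the pairs or macrophages, and its release to their dispersal. If the drug slows release, the measured difference will shrink, and replication will only make a misleading null more precise.

Drosophila S2R+ cells show the danger. They lose about 40% of a dextran load in five minutes, and because Latrunculin A impedes this loss, long pulses conceal an entry defect exceeding 50%. Fibroblasts may differ, so use the pilot to settle timing first. Load untreated cells for two hours, then chase in drug or vehicle, sampling densely over five minutes. Measure entry with a one-minute pulse of 1–2 mg/mL dextran, checking that control uptake is roughly linear around that time. Calculate replicates from the between-experiment variance of this short pulse.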